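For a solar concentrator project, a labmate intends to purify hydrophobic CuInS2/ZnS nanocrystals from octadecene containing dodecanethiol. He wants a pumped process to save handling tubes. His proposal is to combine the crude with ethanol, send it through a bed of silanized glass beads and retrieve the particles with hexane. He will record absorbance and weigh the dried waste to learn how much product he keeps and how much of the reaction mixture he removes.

The usual reasoning is that whatever precipitates particles for the centrifuge will also deposit them on a column, but sedimenting and sticking are different things. With CdSe/ZnS dots, ethanol gives agglomerates that don't visibly adhere to flat slides. Whether a bed would retain them is unknown. Methanol leaves the octadecene as a separate phase and does keep those dots on silanized beads, so it is the better starting point.

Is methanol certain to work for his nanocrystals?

No. It is established for one CdSe/ZnS formulation containing 19% oleylamine by volume. His particles and ligands differ, so he should test it as follows.

1. Mix a little crude with beads and methanol. Coated beads are encouraging, unlike loose droplets or flocs, but a small column makes the decision.
2. Pack that column with nonporous octadecyl-silanized beads of 70–110 μm.
3. Inject dye and record the volume, VE, that clears 99.5% of it.
4. Condition and load with methanol. For a 24 mL column, 2 mL of crude at 10 mL/min is a workable starting point.
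5. Wash with 2 VE of methanol.
6. Wash with 0.5 VE of ethanol, which extracts more oil and ligand per volume.
7. Elute with hexane and collect the fluorescent fraction.

He should compare feed, waste and product by dilution-corrected absorbance times volume. The first-exciton feature is broad in this material, so he should read the same wavelength on that shoulder throughout. Removal is the dried waste mass divided by the crude mass.

If particles emerge during loading, he should check wetting and first try less crude. If they emerge in ethanol, a shorter wash is the first thing to try.

If the small column retains his nanocrystals, he should adopt methanol loading and keep ethanol for washing. If it doesn't, he should try another solvent or coating, or go on centrifuging.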